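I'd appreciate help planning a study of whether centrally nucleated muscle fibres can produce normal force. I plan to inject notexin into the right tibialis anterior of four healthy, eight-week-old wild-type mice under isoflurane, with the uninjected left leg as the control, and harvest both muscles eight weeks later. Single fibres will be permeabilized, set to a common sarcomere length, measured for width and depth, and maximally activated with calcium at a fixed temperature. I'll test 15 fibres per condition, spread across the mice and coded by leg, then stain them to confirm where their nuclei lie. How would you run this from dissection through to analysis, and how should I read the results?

The comparison depends on regenerated fibres having matured while retaining central nuclei. In mice, eight weeks suits both requirements, and the uninjected leg should supply almost entirely peripherally nucleated fibres.

Regeneration could also alter fibre size, type and surrounding tissue. However, isolation largely removes the influence of fibrosis, and dividing force by area accounts for size. Tibialis anterior is overwhelmingly fast, with modest differences in specific force between its subtypes, so a type shift is unlikely to conceal a substantial deficit. These changes would complicate attributing weakness to nuclear position, but would not undermine a finding that centrally nucleated fibres can produce normal force. Branched fibres may break preferentially, so exclusions should be recorded by leg.

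Dissect both muscles in cold relaxing solution, tie bundles from matched regions at resting length, and permeabilize them identically. Mount unbranched segments between a transducer and motor, set sarcomere length to about 2.5 μm, and measure width and depth at several points. Activate at pCa 4.5 and a fixed temperature, such as 15 °C, subtracting passive force from the plateau. Reject fibres that tear, slip or lose more than about 10% of force on reactivation. Stain the tested segment with DAPI and use confocal stacks to distinguish internal from surface nuclei, replacing fibres that fail the predefined classification.

Calculate area as π × width × depth / 4, then compare absolute and specific force between legs, paired within mouse. Similar specific force is the likeliest result. If the confidence interval excludes a meaningful deficit, chosen beforehand, it supports normal maximal myofilament force in centrally nucleated fibres, although four mice may leave small deficits unresolved. Lower specific force would indicate weaker regenerated fibres without establishing nuclear position as the cause. Either conclusion concerns the contractile apparatus, since permeabilization bypasses excitation–contraction coupling.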